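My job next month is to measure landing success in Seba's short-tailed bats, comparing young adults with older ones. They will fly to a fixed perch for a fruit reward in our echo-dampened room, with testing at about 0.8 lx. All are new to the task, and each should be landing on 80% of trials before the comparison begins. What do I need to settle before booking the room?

I need to settle the training light. My instinct is to use the test level throughout, but that fails in Egyptian fruit bats, which are also nocturnal echolocators. Started near 0.76 lx, they don't make 80% in roughly 100 trials. Given training and extra practice at 28 lx, they pass, then quickly pass again in dim light. My species may behave differently, so I should check before committing the colony.

I'll start a few naive bats at 0.8 lx and a few at 28 lx, mixing ages, and follow each for up to about 100 trials. Passing means at least 80% on two successive days. Those that pass in the light get some 90 further lit trials, then retrain at 0.8 lx with the perch exactly where it was.

If neither group gets going, I'll look at the perch and the fruit reward. If the dim starters do equally well, I can drop the lit stage. If only the light starters qualify at 0.8 lx, every bat in the age comparison will begin in the light.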